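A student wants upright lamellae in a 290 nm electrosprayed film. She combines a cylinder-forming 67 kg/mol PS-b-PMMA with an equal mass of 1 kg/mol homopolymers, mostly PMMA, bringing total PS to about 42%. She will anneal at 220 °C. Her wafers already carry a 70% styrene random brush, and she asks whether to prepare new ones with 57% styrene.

Keep the 70% brush, and expect mostly upright lamellae throughout the film.

Question 1: Why not choose 57%?

That value belongs to neat lamellae. Abundant, very short homopolymer can reverse the orientation that neat rules predict.

Question 2: What would hold these lamellae upright?

Short chains probably gather at the substrate. Upright lamellae let both homopolymers reach it, whereas flat ones would shut out the plentiful PMMA.

Question 3: How should she check?

The evidence is narrow and mixed orientations are possible, so she should image a cross section down to the brush.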